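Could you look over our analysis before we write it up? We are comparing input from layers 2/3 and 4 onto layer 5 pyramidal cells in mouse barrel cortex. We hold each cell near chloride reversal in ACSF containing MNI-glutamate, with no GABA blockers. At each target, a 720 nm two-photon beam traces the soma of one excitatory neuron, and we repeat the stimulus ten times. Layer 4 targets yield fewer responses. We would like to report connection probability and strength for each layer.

Go ahead with the standard analysis, using the recordings you already have.

The concern with uncaging maps arises when a broad one-photon flash excites a whole cluster of neurons. Parvalbumin (PV) interneurons in that cluster fire first and can apparently prevent excitatory cells from spiking, hiding different amounts of input in different layers. Such maps call for brief PV silencing with halorhodopsin. Your two-photon beam stimulates one excitatory soma at a time, so it does not recruit that surrounding group of interneurons. Silencing them should add little.

I would proceed as follows.

1. Check your stimulus calibration with cell-attached recordings from excitatory cells in both layers. Confirm that targets spike reliably and that moving the beam off the soma abolishes firing, as you would for any single-cell map.
2. Set the response window from those spike times, allowing a few milliseconds for conduction and transmission. A window borrowed from UV mapping may not fit your stimulus.
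3. Exclude recordings with unstable access resistance. Flag targets close to the recorded cell's dendrites, where glutamate can produce a direct current that begins with the light.
4. Measure spontaneous EPSCs in equally long windows without stimulation. Call a target connected when time-locked events recur across its ten trials more often than that background predicts.
5. For each layer, divide the number of connected targets by the number tested. Estimate each connection's strength from its mean response, including failures, after subtracting the spontaneous contribution.
6. Compare layers at similar distances and depths in the slice. Account for targets sharing a recorded cell, and cells sharing an animal, when calculating uncertainty.

If the layer 4 difference survives these routine checks, report it as lower connectivity in your slices. Mention that cut axons make the probabilities lower than those in intact cortex.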